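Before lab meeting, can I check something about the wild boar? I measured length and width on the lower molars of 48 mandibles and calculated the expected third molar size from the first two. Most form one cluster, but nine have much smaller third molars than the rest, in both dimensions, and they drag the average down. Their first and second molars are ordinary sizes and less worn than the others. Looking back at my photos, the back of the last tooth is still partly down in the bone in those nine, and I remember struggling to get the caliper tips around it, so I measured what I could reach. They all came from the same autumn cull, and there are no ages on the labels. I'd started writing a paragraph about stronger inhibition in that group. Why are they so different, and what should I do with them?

Those nine are almost certainly younger boar whose third molars haven't finished erupting. You could only reach part of the crown, and the lighter wear on their other molars fits.

1. Score eruption in all 48, without looking at the sizes.
2. Exclude every incompletely erupted third molar and rerun the comparison. The first and second molar measurements remain usable.
3. If you need those nine, use CT or get permission to remove the covering bone, and measure only fully formed crowns.

Drop the paragraph on stronger inhibition, since these measurements can't support it. For lab meeting, show one photo from each group and the results with and without the nine.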